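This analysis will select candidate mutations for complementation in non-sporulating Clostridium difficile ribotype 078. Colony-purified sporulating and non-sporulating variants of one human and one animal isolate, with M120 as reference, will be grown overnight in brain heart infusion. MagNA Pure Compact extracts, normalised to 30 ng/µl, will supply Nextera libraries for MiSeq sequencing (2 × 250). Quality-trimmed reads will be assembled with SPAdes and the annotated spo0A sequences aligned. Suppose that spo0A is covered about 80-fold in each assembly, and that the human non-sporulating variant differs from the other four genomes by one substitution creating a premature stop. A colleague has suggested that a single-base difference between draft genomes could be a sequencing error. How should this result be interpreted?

An assembled base represents the consensus of the reads covering it. Quality-trimmed MiSeq reads typically have substitution error rates below roughly 1%, so an intact spo0A covered 80-fold would show nearly all wild-type reads, with perhaps one discordant call at that position. A false stop would require dozens of reads to share the same mistake, which random error cannot plausibly produce.

Systematic errors associated with sequence context can recur, but the same context was read with the same chemistry in four other genomes, including the matched sporulating variant, and none gave the stop. A library PCR error is similarly unconvincing, because Nextera coverage comes from many independently tagmented molecules. A glance at the read alignment should show the substitution on both strands in nearly all reads.

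The result should be interpreted as a real nonsense mutation and a strong candidate for the human variant's defect, since Spo0A is required to initiate sporulation. Complementation with wild-type spo0A is the appropriate next step and will test whether this mutation accounts for the phenotype. The animal non-sporulating variant lacks this change, so its cause should be sought outside the spo0A coding sequence.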